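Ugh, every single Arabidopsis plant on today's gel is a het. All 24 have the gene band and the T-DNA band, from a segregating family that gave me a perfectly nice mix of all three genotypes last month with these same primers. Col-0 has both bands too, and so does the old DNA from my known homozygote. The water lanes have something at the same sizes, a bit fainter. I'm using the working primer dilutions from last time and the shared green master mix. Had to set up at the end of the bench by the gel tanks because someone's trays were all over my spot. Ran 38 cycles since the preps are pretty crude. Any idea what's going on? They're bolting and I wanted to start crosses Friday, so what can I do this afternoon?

This is almost certainly contamination with old PCR product, so today's calls don't count, but your family is probably fine. Both bands in the water and in both controls point to something shared. Setting up beside the gel tanks is the likeliest source, especially if you used the loading pipette or tips, and 38 cycles will bring up the slightest trace. Your primer dilutions, water or the shared mix may now be contaminated, as may any DNA you opened there.

This afternoon, move to a bench well away from the gels. Wipe it and your racks with fresh 10% bleach, leave it ten minutes and rinse with water. Use fresh gloves, filter tips and pipettes that have never handled PCR products. Open new water and master mix, and make new dilutions from the primer stocks. Warn the others that the shared mix is suspect.

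Since time is short, take a fresh leaf piece from all 24 plus Col-0 and do quick preps. Run 30 to 32 cycles with about 1 µl of DNA in 20 µl. If crude preps amplify poorly, dilute them five to tenfold to reduce inhibitors. Include two water controls per primer pair, plus homozygote DNA, ideally from a tube you didn't open today. You want blank water lanes, only the gene band in Col-0 and only the T-DNA band in the homozygote.

If the water is clean but the old homozygote DNA still gives both bands, discard that tube. If the water still has bands, suspect the primer stocks or pipettes, borrow replacements and order primers today. A pair sitting outside the old amplicon won't amplify the carryover.

Friday should still be fine, as the plants will give usable buds for a couple of weeks. If genotyping drags on, make crosses with several labelled plants and keep those whose parents prove right. You can also cut back the main bolts to get fresh side shoots in a week or so.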